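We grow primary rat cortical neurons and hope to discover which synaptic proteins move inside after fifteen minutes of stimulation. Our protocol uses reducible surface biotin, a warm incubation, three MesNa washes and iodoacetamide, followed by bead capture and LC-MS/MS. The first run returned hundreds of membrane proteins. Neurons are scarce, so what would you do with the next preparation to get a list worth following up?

Spend some neurons on a labeled control that is stripped without ever being warmed. MesNa can leave anywhere from under 0.1% to a few percent of surface label, enough to put abundant, stationary proteins on your list.

Express that control as a fraction of unstripped signal to get r. Do the same for warmed, stripped neurons and subtract r to estimate f. Surface carryover then accounts for r(1 − f) / [f + r(1 − f)] of what you capture.

If that is substantial, follow the quench with 25–50 µg/mL free streptavidin for 30 minutes at 0–4 °C, in PBS containing calcium, magnesium and 1% BSA. Membranes must remain intact to shield the internalized label. Wash five times before lysing without reductant, or stray streptavidin will reduce recovery.

The block has limited support and outcomes vary by lab. Confirm by staining that it brings cold controls down to unlabeled levels and spares the signal inside warmed neurons. Finally, take the control through the same LC-MS/MS workflow, subtract it from each peptide, and pursue proteins well above it.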